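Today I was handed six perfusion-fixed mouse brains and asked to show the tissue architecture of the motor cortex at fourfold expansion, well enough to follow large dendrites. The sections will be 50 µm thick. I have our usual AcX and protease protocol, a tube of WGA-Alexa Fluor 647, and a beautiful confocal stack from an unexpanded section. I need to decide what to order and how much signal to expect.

My first thought is to divide that stack's brightness by 64, but that assumes every molecule stays. The real multiplier is R/E³, with R the retained fraction and E the linear expansion, so I would be too optimistic by 1/R. Nor can I use the antibody figure of about half. AcX needs amines, and WGA is short of lysines, so much of it probably never attaches to the gel.

I need to hand the pattern to something that carries its own anchors. I will order biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled fluorophore. These amounts are only starting guesses:

1. I will permeabilize gently, stain with 5–20 µg/mL biotinylated WGA at least overnight, and wash thoroughly.
2. I will give the sections 10–20 µg/mL of the streptavidin overnight and wash again. This has to happen before gelation, because it must be built into the polymer. I must keep free biotin away so its remaining sites stay open.
3. I will treat with AcX, gel and digest as usual.
4. I will rinse out the protease, add 1 µM biotin-fluorophore overnight, wash and expand. That way the dye misses the damaging polymerization.

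The evidence for WGA loss is only qualitative, and other groups have had mixed results, so I want to see it for myself. One pilot section gets our existing fluorescent WGA. Its integrated, background-subtracted signal after expansion, divided by that from the same anatomical volume beforehand at identical settings, gives me R. Another gets everything except WGA, to expose endogenous biotin and nonspecific binding.

I will choose exposures on the expanded pilot and plot signal against depth, since labeling may reach only a few tens of micrometers. A dark middle means thinner sections or longer incubations. If it is dark throughout, I will try shorter digestion. I expect somewhat sparser labeling than in that stack, and I will not promise fine axons.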